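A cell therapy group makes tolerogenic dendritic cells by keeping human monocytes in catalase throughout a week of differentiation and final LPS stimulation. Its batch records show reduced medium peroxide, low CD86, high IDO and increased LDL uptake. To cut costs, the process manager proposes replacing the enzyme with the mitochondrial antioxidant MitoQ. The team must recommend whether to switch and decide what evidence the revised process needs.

**1. What must the team know before choosing a substitute?**

It must know which way catalase moves oxidants inside the cells. The proposal assumes they fall, but days of extracellular scavenging can raise the internal signal by roughly half, apparently through increased production. If that rise drives the desired phenotype, MitoQ could undo it.

The team should assay supernatants with Amplex UltraRed and peroxidase and stain the same cultures with CellROX, both after one day and at harvest. For every donor, it should subtract each arm's unstained median from its stained median, then divide the catalase value by the control value. A ratio above one alongside reduced medium peroxide means the internal signal rose despite successful scavenging.

**2. Which experiment decides whether to switch?**

The team should grow six arms, giving vehicle, MitoQ or the NADPH oxidase inhibitor DPI to cells with and without catalase. Doses should be adjusted from 20 nM MitoQ and 10 µM DPI until CellROX falls without loss of viability.

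If MitoQ restores CD86 and lowers IDO and LDL uptake in catalase cultures, the product probably depends on increased intracellular oxidants, and the switch should be rejected. If MitoQ alone reproduces the phenotype, oxidant loss is plausible and the substitute deserves development. Reversal is the expected outcome, but the supporting evidence is slim enough to make this test necessary.

**3. What else belongs in the recommendation?**

Inactivated catalase, endotoxin testing and a second scavenger will help establish that peroxide removal is responsible. Glutathione peroxidase is suitable, although it may act more weakly. To test whether LDL uptake sustains the oxidant signal, the team should block LRP1 or the LDL receptor and remeasure oxidants and CD80/CD86. Both arms need antibody titration, since 10–15 µg/mL can lower those markers in control cells. The report should leave the oxidant's identity and origin open, because CellROX detects oxidants broadly and DPI also affects mitochondrial flavoproteins.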